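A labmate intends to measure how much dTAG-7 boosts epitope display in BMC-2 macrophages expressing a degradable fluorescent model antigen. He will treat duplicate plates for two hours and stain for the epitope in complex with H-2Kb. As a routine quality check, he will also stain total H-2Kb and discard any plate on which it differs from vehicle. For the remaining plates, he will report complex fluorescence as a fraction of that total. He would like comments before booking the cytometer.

The molecule chosen for his quality check is the one that presents the epitope. In these cells, degrading the antigen raises total H-2Kb while H-2Db stays flat. His rule would therefore throw out plates on which the experiment worked, and on any he kept, the fraction would shrink the induction by whatever factor H-2Kb had risen.

The two-hour treatment is well chosen, since the complex peaks around then. What he needs is a different set of controls. He should treat parental cells and cells expressing the antigen without its degradation tag, and add a separate H-2Db stain. Parental totals and H-2Db should not move, and the untagged antigen should keep both its abundance and its level of presentation.

For the result, he should subtract stained parental fluorescence from the complex readings and calculate 100 × (1 − untreated/treated). Total H-2Kb belongs next to that percentage as a second finding. He should drop both the division and the discard rule, and keep every plate whose new controls are steady.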